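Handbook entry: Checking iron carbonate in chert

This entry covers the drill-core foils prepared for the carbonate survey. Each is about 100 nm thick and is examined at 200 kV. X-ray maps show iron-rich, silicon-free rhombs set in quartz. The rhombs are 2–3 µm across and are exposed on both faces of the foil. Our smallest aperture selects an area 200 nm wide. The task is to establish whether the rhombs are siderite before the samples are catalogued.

Use ordinary selected-area diffraction. Quartz interferes when a nanocrystal is buried in it, because electrons cross both lattices and produce host spots and double diffraction. Such grains call for amorphizing the quartz with the beam first. These rhombs span the foil and are far wider than the selected area, so no quartz lies in the path.

1. Calibrate on nearby quartz at 4.26 and 3.34 Å, because every measured spacing depends on the camera length.
2. Center the aperture well inside a rhomb, so that the neighboring quartz stays excluded.
3. Spread the beam and blank it when idle, since extra dose gains nothing here and can decompose carbonate.
4. Tilt to a zone axis and recheck the aperture position before recording, because tilting can shift the grain.
5. Convert each reciprocal lattice vector g using d = 1/|g|. Compare with siderite's 3.59, 2.79, 2.35 and 1.73 Å, checking angles on several rhombs, since one orientation shows only some reflections.
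6. Check the X-ray spectra for magnesium and manganese, because related carbonates have similar spacings.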